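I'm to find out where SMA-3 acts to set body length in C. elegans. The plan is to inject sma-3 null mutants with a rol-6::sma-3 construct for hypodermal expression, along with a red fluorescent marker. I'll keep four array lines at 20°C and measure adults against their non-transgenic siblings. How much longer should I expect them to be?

I'm borrowing a promoter from a gene with a very different job, purely because of where it's active. But a promoter also sets when its product appears, and a protein delivered to the right cells at the wrong time may achieve nothing.

Here the lender is a cuticle collagen gene, transcribed in pulses with the molts, and the borrower is a Smad that may be needed between pulses. That explanation is untested, but rol-6 can give no Smad rescue even though it works in the hypodermis. So I might see no gain, and be tempted to cross off a tissue that matters. More DNA is unlikely to help.

I'll make elt-3 my first hypodermal driver, ahead of rol-6 or dpy-7, and hope for partial rescue, perhaps a fifth in length. Results differ between labs, so I'll check it beside rol-6, with the same cassette under the native promoter to show what's attainable. If either fails alone, I'll co-inject it with the pharyngeal myo-2 and marg-1 constructs. Any gain beyond that pair alone would suggest that the hypodermis contributes.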